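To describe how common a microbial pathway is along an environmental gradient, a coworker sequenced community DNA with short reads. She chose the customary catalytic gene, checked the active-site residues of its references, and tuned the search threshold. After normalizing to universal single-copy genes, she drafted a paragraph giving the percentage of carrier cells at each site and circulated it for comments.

The draft measures one gene, which may overestimate the pathway. Checking residues validates the references, but a short matching read can still belong to another kind of protein. A customary marker can exceed its obligate partner about tenfold and rise where that partner falls.

She should count at least three required, co-occurring genes that are specific to the pathway, correcting each for length and copy number before normalizing as before. Their abundances, best-hit lineages and directions along the gradient must all agree. Two out of three is insufficient, because two genes can attract the same misleading matches.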